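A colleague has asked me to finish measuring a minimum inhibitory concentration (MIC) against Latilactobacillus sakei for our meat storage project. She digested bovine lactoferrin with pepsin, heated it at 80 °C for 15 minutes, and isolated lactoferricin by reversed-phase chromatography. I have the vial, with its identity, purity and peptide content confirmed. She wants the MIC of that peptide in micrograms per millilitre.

A quick MIC could understate potency, perhaps twentyfold, if I were assessing a crude digest stopped by heat. Such mixtures may depend on heat-sensitive components besides lactoferricin, which is why I would stop them at pH 8.0 instead. But this vial contains purified lactoferricin, which tolerates the heating, and the result is per mass of that peptide. Whatever happened to the other fragments cannot enter my answer. Her preparation is fine. I will run the usual twofold broth dilutions with growth and sterility controls and report the MIC as measured.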